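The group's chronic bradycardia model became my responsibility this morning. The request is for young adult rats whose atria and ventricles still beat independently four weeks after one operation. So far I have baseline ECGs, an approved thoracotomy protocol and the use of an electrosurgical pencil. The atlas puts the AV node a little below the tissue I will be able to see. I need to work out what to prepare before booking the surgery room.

The usual move is to insert a needle and switch on the current, but the needle sticks to the myocardium and tears it during withdrawal, often fatally. A thicker needle may give more immediate block without solving the bleeding.

I don't need to penetrate at all. I will make a rounded, polished tip from 0.8 mm wire. Diameter matters, since a 2 mm tip tends to meet the aorta and kill the rat.

With the right auricle held aside by a cotton swab, I will lay the tip on the muscle between the aortic root fat pad and the aorta, leaving the vessel untouched. I will give 20 W for 5 seconds in coagulation mode, with one repeat if block is absent a minute later. Close observation for two hours comes next, then five-minute ECGs after one, two and four weeks.

Experience elsewhere is mixed, so I should test this on a few animals with our generator. What counts is the share of all operated rats alive and blocked at week four.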